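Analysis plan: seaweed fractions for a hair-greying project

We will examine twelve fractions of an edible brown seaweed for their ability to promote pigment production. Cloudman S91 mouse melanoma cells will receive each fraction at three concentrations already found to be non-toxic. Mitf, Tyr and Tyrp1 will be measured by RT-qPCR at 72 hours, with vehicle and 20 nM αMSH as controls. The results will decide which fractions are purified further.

The primary comparison will be fraction plus a priming dose of αMSH against that dose alone. These cultures lack keratinocyte signals, so a fraction that amplifies such signals could appear inactive against vehicle. The positive control brings its own stimulus and cannot expose this miss.

1. We will titrate αMSH from 0.02 to 20 nM and select the highest dose leaving transcripts, tyrosinase activity and melanin at baseline. The B16F10 starting guess of 0.2 nM may not transfer to S91.
2. Every fraction concentration will be tested with and without this dose, added simultaneously, with solvent matched.
3. Fold changes will be calculated as 2^(−ΔΔCt), against priming alone for primed wells and vehicle for unprimed wells. A two-way ANOVA on ΔCt will test the fraction-by-αMSH interaction.
4. Dose-dependent hits will proceed to primed tyrosinase and melanin assays. Those requiring priming will be labelled potentiators.

No fraction will be discarded on unprimed data. Support for priming is narrow and comes from B16F10, so our paired arms will check whether it helps here.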